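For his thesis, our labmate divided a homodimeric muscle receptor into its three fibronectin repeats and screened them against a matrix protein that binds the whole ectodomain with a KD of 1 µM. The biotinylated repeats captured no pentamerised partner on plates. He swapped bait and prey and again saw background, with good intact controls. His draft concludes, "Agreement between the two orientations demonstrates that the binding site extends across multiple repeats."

That sentence should wait until each repeat has been tested by surface plasmon resonance (SPR). Both orientations involve washing, and both use fragments that may have lost their native pairing, so they can be wrong together. A repeat missed twice can still bind on a chip about as tightly as the whole receptor. This is known from very limited evidence, and its cause is uncertain.

He should load a streptavidin chip with about 150 response units of tag-only reference and molar equivalents of the repeats and whole ectodomain. Next he should inject duplicate samples of freshly gel-filtered partner, monomeric if possible, from 0.1 to 10 µM at 20 µl/min. Fitting reference-subtracted plateaus to R = Rmax × C / (KD + C), where C is concentration, gives affinities to compare.

Reproducible, specific saturation with a near-intact KD would assign the main site to one repeat. If none binds, even at higher density, he should examine folding and oligomeric state, then test adjacent pairs and forced dimers. Meanwhile, the draft should read, "Binding to single repeats was not detected in the plate assay."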